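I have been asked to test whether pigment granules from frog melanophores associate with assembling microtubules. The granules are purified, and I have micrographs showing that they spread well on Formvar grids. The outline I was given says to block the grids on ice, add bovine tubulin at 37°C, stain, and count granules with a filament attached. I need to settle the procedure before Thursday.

The temperature jump bothers me. Film blocked on ice may still grab microtubules once warm, and I would mistake chance crossings for attachment. Warm buffer would cover nothing, so before adding tubulin I will block again with 10% goat serum and 1:100 protease inhibitors for 15 minutes at 37°C, then rinse.

This rests on one assay system, so I will compare granule-free grids left unblocked, blocked cold, and blocked at both temperatures. I want filaments on the first and hardly any on the last, lengthening the warm block if needed.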